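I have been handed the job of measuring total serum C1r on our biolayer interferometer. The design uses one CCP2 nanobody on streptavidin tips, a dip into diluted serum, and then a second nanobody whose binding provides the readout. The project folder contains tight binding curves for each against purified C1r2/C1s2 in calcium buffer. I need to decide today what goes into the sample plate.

Those curves lack C1q. In serum, my target sits inside assembled C1, probably with these epitopes covered, so the tips could miss it. C1 depends on calcium, and I cannot rely on dilution to break it up, whatever the equilibrium arithmetic says. I will dilute serum 1:100 in PBS, 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, adding no calcium, and prepare standards in that buffer too. The evidence is slim and comes from ELISA, so I will test serum and purified C1r with and without EDTA, looking for a gain only in serum.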